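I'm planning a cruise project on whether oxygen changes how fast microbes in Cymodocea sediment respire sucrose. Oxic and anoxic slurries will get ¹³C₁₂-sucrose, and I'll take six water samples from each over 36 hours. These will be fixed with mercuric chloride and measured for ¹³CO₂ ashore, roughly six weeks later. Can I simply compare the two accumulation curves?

Check them against sucrose consumption first. Water from seagrass slurries sometimes shows signs of metabolic activity even after a supposedly ample mercury dose, and nobody knows how often. Whatever is respired during those six weeks would appear in your curves as incubation respiration.

Take 5 ml each time, beginning at zero, and put 2 ml directly into a −20 °C freezer. Inject the other 3 ml into a gas-tight, nitrogen-filled vial with 50 µl of saturated mercuric chloride, ticking off both dose and mixing. Ashore, measure sucrose in the frozen portions by gas chromatography–mass spectrometry.

Your upper limit for inorganic ¹³C above natural abundance is twelve times the fall in molar sucrose concentration. A compromised vial can still come in below it, since some consumed carbon becomes cells and other products. People have worked this way, but there is no side-by-side comparison with poison only.

Budget for the second analysis, drop any vial over the limit by more than measurement error, and list those exclusions when you compare the curves.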